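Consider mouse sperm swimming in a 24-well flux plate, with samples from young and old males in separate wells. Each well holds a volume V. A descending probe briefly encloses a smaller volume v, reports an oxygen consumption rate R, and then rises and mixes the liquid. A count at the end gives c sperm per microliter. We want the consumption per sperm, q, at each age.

With even dispersion, the probe encloses cv sperm. Hence R = qcv, and **q = R/(cv)**. Dividing by the whole population, cV, underestimates q by the factor V/v.

Because R scales with c, raising concentration supplies enough signal without attachment. Mixing replaces the depleted liquid after each reading, so high density need not cause hypoxia.

On an XFp, 8 × 10⁶ sperm in 200 µl gives stable rates from 80,000 cells in 2 µl. For this larger plate, use its own v, titrate from that concentration, and verify that oxygen recovers every cycle.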